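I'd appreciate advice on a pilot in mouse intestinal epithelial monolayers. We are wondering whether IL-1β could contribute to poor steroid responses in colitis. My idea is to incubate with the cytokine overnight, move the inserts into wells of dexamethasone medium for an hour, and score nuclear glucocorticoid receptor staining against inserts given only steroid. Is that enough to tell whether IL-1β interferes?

Moving the inserts ends the cytokine exposure. In A549 lung cancer cells, that hides a roughly 30% reduction in nuclear receptor seen when overnight IL-1β continues through the challenge. Your cells may differ, so check.

Run steroid-only, pretreatment-only and continuous-exposure inserts together with identical transfers, giving the last group the same IL-1β concentration in both phases. Score 100 × nuclear intensity / steroid-only nuclear intensity, and compare the two pretreated groups directly with a confidence interval. Keep IL-1β in the steroid medium by default, unless both groups show similar inhibition.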